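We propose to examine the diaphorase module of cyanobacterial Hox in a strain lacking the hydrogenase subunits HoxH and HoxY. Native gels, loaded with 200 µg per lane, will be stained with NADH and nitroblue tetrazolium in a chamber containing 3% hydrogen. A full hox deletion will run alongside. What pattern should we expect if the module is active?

This resembles designs in which a weak stimulus makes responsive things look inert, as when neurons ignore dilute stripes of a guidance protein but gather on stronger ones. In hydrogen-driven stains, chamber gas can conceal a major Hox complex, so an inventory calls for 100% hydrogen.

That loss, however, requires a signal that depends on hydrogen. Here the electrons come from NADH, and the strain has no Hox site for splitting hydrogen. Expect purple bands from unrelated dehydrogenases in both lanes, with any detectable Hox diaphorase appearing as additional bands missing from the full deletion. I recommend staining in the chamber as proposed.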